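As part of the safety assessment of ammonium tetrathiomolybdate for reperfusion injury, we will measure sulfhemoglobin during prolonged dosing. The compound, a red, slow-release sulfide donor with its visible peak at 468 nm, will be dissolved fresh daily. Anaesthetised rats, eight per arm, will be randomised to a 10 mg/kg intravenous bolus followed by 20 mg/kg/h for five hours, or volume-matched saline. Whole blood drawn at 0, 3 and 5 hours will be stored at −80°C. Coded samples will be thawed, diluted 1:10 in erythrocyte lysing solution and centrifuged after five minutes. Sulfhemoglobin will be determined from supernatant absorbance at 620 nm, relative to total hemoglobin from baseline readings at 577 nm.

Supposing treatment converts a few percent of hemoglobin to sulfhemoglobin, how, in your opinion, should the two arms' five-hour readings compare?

Your rats will receive 110 mg/kg of a strongly coloured compound, so its own absorbance deserves a quick calculation. That dose is about 0.4 mmol/kg, which might give very roughly 1–2 mM in blood. Converting 3% of about 9 mM heme gives 0.27 mM sulfhemoglobin, which, with an extinction coefficient near 20 per mM per cm, adds roughly 0.5 absorbance units at 620 nm after dilution, over a 1 cm path. To rival that, the drug would have to retain something like a quarter or more of its peak absorption 150 nm from its maximum, where its band has essentially died away. Any tail at 577 nm is irrelevant because your denominator comes from predose blood.

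I also considered methemoglobin formed during storage and thawing, since its 630 nm band overlaps your reading. However, it absorbs roughly sixfold less strongly at 620 nm, so mimicking your signal would take around 15–20% extra methemoglobin in the treated arm alone. Storage at −80°C and one thaw should produce much less, and both arms share that handling.

I would expect the treated arm to read clearly higher than saline at five hours. Oxyhemoglobin absorbs very little at 620 nm, so a 3% conversion should add roughly 0.04 to the 620/577 ratio, against a background of roughly 0.01–0.02. The saline arm should stay near its baseline, and you can reasonably attribute the difference to sulfhemoglobin.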